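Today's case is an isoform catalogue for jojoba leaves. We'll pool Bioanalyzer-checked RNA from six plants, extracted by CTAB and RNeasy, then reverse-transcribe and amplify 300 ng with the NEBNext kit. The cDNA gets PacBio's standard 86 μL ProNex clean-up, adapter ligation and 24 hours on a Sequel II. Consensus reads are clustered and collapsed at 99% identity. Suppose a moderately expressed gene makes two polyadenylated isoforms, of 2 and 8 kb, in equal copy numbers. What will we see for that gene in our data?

Consider what the 8 kb molecule goes through beside its 2 kb partner. During grinding, warm CTAB extraction and column binding, it presents four times as much backbone to be broken. One break separates its 5′ end from the poly(A) tail used for priming, and a good Bioanalyzer trace, dominated by shorter ribosomal RNAs, does not guarantee its survival. Reverse transcriptase must then travel four times as far. If it stops early or reaches a broken end, it can still switch templates, producing a truncated cDNA with both primer sites.

An intact copy next has to compete in PCR, where shorter templates are completed more reliably in every cycle. As a rough illustration, multiplying 1.5-fold per cycle against 1.9-fold leaves it about 17-fold behind after twelve cycles, on top of the earlier losses. It should bind the ProNex beads well enough, but the standard 86 μL condition keeps the abundant cDNAs around 2 kb too, so nothing restores its share. On the instrument, 24 hours is ample for many 8 kb inserts to give consensus reads, though fewer passes impose a further modest penalty.

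A catalogue could tolerate a severalfold bias, since it only needs to detect the isoform. Here, however, the combined bias is plausibly tens- to hundreds-fold. A moderately expressed gene might give roughly tens to a hundred reads of the short form, leaving the long form around or below the two full-length reads normally needed for a cluster.

You will most likely see the 2 kb isoform well supported and the 8 kb isoform missing, or represented by a stray read or 5′-truncated fragments that resemble shorter isoforms. Their equal abundance will not be apparent. To recover the long form, make a separate library with longer PCR extension and size selection above about 4 to 5 kb, and check abundance by isoform-specific RT-qPCR with short amplicons.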